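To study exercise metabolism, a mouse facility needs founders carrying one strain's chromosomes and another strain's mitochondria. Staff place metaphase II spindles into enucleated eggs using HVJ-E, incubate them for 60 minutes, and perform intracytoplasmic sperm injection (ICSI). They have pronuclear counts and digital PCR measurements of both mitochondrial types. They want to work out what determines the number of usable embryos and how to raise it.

Usable yield is the product of three terms: eggs reconstructed, the fraction fertilized normally, and the fraction of those with acceptable mitochondrial carryover.

The middle term depends on sperm being present when metaphase arrest ends. Yet pipetting and fusion can end that arrest themselves, probably through calcium influx, and HVJ-E does not prevent this. During the incubation, some spindles therefore enter anaphase in eggs containing no sperm. It follows that sperm should enter first. Because sperm also starts activation, the exchange must come directly afterward.

Normal fertilization further requires polar body extrusion, which leftover cytochalasin can block. That argues for a low dose and careful washing. The last term depends on cytoplasm traveling with the spindle, which argues for trimming. Together these constraints give the procedure.

1. Take only as many recipients as you can finish without stopping, and inject each while intact, avoiding its spindle.
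2. Place them straight into 2.5 µM cytochalasin B for 5–10 minutes.
3. Withdraw their spindles using a 15 µm inner diameter pipette.
4. Collect each donor spindle with a 12 µm pipette. In 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2, expel the cytoplasm at each end in turn and swing it off without tearing the membrane.
5. At once, dip half of this karyoplast in HVJ-E for 40–60 seconds, slide it beneath the zona, and hold it against the egg for 3–5 minutes.
6. Rinse thoroughly after fusion, and culture.

Estimate the middle term as zygotes showing two pronuclei and a second polar body over eggs reconstructed. It can come close to the ICSI-only value. Carryover is spindle-donor mitochondrial DNA copies over total copies.

The activation premise rests on qualitative staining, and the benefit has not been consistent between laboratories. Test both sequences on equally aged eggs in shared sessions, staining tubulin and DNA in some rested eggs just before ICSI.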